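A dopamine transporter scan is meant to reveal the loss of nerve endings in the striatum. One method stretches each brain to a template and averages a fixed number of the brightest points. Small heads acquire oversized striata, so only the bright core is sampled and binding reads high. A standardised score can thus retain a trace of original size.

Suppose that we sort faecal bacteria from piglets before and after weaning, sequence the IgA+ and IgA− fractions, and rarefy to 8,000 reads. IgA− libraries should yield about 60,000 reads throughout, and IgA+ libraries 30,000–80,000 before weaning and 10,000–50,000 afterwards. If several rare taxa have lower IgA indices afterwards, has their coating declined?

Rarefaction, like the template, makes unequal starting material look alike. The counterpart of head size is the read ratio between fractions, which shifts with weaning. If shallow libraries lose rare variants during denoising, that shift could masquerade as lost coating. Unlike the scan's geometry, this mechanism is unproven and supplies no correction formula.

In human samples, raw depth imbalance can affect the index despite equal rarefaction, so suspect it in piglets. Record log2(IgA+ reads / IgA− reads) before rarefying, test whether it predicts the index within each stage, and include it as a covariate. Report both fits, and distrust any decline that disappears among samples of similar imbalance.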